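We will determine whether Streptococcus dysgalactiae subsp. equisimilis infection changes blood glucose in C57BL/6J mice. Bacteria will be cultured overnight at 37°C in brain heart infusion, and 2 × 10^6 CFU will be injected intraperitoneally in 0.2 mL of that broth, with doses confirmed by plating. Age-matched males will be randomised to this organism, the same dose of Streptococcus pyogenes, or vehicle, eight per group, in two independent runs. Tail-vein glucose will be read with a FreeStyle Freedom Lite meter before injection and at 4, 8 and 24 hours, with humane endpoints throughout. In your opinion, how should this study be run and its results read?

The first thing I would check is whether the broth could move glucose by itself. Standard brain heart infusion contains about 2 g/L glucose, so 0.2 mL delivers at most 0.4 mg. That is roughly a hundredth of a glucose tolerance test dose and will be cleared long before 4 hours. Its peptides and amino acids are also a small load.

Handling and tail bleeding can raise glucose by some tens of mg/dL, but mostly transiently. Your vehicle mice share that stress and the time of day, so these would mislead you mainly if you compared infected mice only with their own baselines.

Sick mice also eat less, which can lower glucose appreciably by 24 hours. That is a real consequence of infection, though it limits claims about mechanism.

I would run the study as planned, with sterile broth as the vehicle, the same food access throughout and quick, consistent bleeds. Record weight and clinical score, and take a final reading from any mouse reaching a humane endpoint so that the sickest are not lost from the data. Compare change from baseline against vehicle at each time, accounting for run. A difference can be attributed to infection, with a fall more likely if the mice become septic. The S. pyogenes group will show whether the response is shared at this dose.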